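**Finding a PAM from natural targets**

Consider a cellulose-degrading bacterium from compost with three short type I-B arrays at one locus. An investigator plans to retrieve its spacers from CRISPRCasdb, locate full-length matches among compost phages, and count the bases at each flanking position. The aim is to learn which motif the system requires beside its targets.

Inspect the spacer ends first. Annotation can attach roughly eight repeat bases to every spacer in a cluster, so full-length searches can discard true targets and flanks can bypass the PAM. This is documented in Leptospira interrogans serovar Lai, with unknown frequency elsewhere.

Orient the distinct spacers of one repeat family alike and align them at each end. If both ends vary, retain them. If nearly all share a terminal block, restore it to the repeat, a step justified by repeat structure but not yet benchmarked. Extend the outermost repeat left short, then search and extract flanks using the revised limits.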